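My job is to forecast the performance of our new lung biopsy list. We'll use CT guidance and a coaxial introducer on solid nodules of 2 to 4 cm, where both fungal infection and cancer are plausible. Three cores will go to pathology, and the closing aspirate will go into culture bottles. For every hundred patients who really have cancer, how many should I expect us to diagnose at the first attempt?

Two specimens will leave the room, but only one will be looked at for tumour, so I can credit us with only that one's sensitivity. Would the other matter, given that it's the poorer test? If its detections were just a subset of the better test's, no. If the two succeed in partly different people, their combination beats either, and I can't tell which is true from their separate scores.

For this procedure, the overlap is known to be incomplete, though the reason isn't. With cores alone I should expect a little under ninety diagnoses per hundred cancers. About half of the dozen or so remaining could have been diagnosed from fluid that we'd have put into culture. Those patients would wait for a repeat biopsy, or be wrongly reassured. These are rough numbers from one centre's retrospective experience, with cytologists on hand.

I'll recommend adding an aspirate cell block. It finds only about seven cancers in ten by itself, but should bring our total into the mid-nineties without another needle. After the last core, we'll attach a 10 mL syringe to the introducer and aspirate, remove the sterile microbiology portions, and fix the remainder in formalin. We'll do that regardless of how the cores look, and count malignancy in either specimen.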